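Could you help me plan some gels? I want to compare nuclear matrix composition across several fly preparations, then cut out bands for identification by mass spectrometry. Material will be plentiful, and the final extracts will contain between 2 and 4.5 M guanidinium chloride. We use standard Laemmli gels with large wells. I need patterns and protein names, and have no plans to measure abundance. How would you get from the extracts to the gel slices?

Load them without cleanup. The customary precipitation would cost time you need not spend, because abundant fly nuclear matrix extracts at about 3 M guanidinium give usable profiles and reproducible in-gel proteomics. Guanidinium precipitates dodecyl sulfate, so expect an aggregate in the wells and carry on when you see it.

1. Bring every extract to about 3 M, since unequal salt can distort lanes and the tolerated range is not established. For volume V at molarity C, add V(3 − C)/5 of 8 M stock to weaker samples, or V(C/3 − 1) of water to stronger ones. Per 100 μl, your 2 M extracts need 20 μl of stock and your 4.5 M extracts need 50 μl of water.
2. Match protein loads using the diluted concentrations. Concentrate by precipitation if a sample would become too weak to detect.
3. Mix 100 μl of sample with 25 μl of 5× Laemmli buffer, giving about 2.4 M guanidinium. Boil and load.
4. Run at 80 V until the aggregate has formed and the dye front is inside the stacking gel.
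5. Turn off the power, flush the wells, and replace the buffer in the gel compartment.
6. Complete the run, stain, and excise your bands for in-gel digestion.

This procedure works, though it has not been shown to outperform cleanup or to need every step. SDS-coated protein probably enters ahead of the precipitate, but that explanation is untested, and a large input could be hiding substantial loss.

Should amounts become important, run a similar guanidinium-free mixture in well-separated lanes: untreated, at half load, in 3 M guanidinium, and ethanol-precipitated from 3 M. Flush as above, stain with Coomassie, and judge only bands that fade at half load. Use the treatment closest to the full untreated lane.

For the patterns and identifications you want now, go straight to the gel and flush.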